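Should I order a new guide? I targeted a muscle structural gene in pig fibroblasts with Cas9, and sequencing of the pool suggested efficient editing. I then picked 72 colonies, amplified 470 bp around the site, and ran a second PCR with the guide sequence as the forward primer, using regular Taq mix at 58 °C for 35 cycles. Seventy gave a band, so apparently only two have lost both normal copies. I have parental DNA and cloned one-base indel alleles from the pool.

Keep the guide for now. Regular mixes typically supply 1.5 mM MgCl₂, which can let your primer extend on slightly altered alleles, so those seventy may include knockouts. Run your cloned indels through the current assay. Any band from them exposes the problem.

Next, compare two remedies on parental and cloned templates. Findings on temperature alone vary from lab to lab, so check both at your locus. One is an annealing gradient reaching several degrees above Tm, in your regular mix, with 16–30 cycles. The other is magnesium-free buffer supplemented to 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 or 1.5 mM MgCl₂. Give each 25 µl reaction 200 µM dNTPs and 0.5 ng outer product, and cycle 40–45 times, annealing around Tm or higher. Don't skip concentrations, since 0.1 mm can separate good discrimination from complete failure.

Adopt a setting that gives three parental bands in three attempts and none from indels, then see whether a 1% parental spike registers. Retest the colonies under old and new conditions with parental controls. Sequence those giving an outer product but no selective band to confirm frameshifts.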